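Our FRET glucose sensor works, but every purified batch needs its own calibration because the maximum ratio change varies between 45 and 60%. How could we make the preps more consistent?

My first suspect is a varying fraction of sensor with only one working fluorophore, through incomplete maturation or proteolysis. I'd fix the expression conditions, allow time for maturation, and add gel filtration to every prep.

To find the cause, compare your best and worst batches by absorbance spectrum and on a gel.

- If the acceptor to donor absorbance ratio differs but the protein is intact, suspect maturation. Induce at the same density, express at 18 to 20 °C for a fixed time with good aeration, and leave the lysate overnight at 4 °C with protease inhibitors, in the dark.
- If you see fragments, free donor is diluting the response. Work cold and select full-length monomer by gel filtration, or use a different tag at each end.
- If both look alike, suspect leftover glucose, especially if the saturated ratios agree but the starting ratios don't. Dialyse extensively, and avoid glucose in the medium and sugar-based stabilisers.

Measure everything in one buffer stock at a fixed temperature and gain, since yellow acceptors are often sensitive to pH and chloride. Running a frozen reference aliquot alongside will separate prep variation from reader variation.

If some spread remains, pool one large batch, calibrate it once, and store single-use aliquots at minus 80 °C. Provided the Kd is constant, new batches then need only zero and saturating glucose readings.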